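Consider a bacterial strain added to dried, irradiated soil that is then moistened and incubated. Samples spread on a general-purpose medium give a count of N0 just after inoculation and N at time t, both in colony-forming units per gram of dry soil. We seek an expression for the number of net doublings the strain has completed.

A plate records any cell able to grow on it. Thus N = I + S, where I is the inoculant and S is the population descended from irradiation survivors. The usual expression, log2(N/N0), assumes S = 0, which even 50 kGy cannot guarantee.

Survivors feeding on killed biomass with doubling time g follow S = S0 × 2^(t/g) until resources run short. Twenty doublings multiply them about a millionfold. S0 can therefore be undetectable, leaving N0 accurate, while S later dominates N.

Define f = I/N. Then I = fN, and net doublings equal log2(fN/N0).

Because f cannot exceed one, the uncorrected expression is only an upper bound. No typical value of f is established, so measure it by counting each colony type and identifying representatives with strain-specific PCR.

To test whether S becomes appreciable, incubate replicate uninoculated vessels identically and plate them through time t. Blank controls and confirmed colonies justify setting f = 1.

Finally, f cannot restore growth lost to competition. If survivors appear, measuring the strain alone requires autoclaving the soil, retesting and repeating.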